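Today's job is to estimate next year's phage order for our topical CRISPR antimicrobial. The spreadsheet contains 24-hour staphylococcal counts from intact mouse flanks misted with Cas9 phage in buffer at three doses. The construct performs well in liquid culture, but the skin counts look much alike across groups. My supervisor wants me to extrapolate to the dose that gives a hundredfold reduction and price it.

I can't extrapolate from this, because dose may not be the limit. Mist evaporates within about a quarter of an hour, whereas infected cells probably need hours of moisture to express Cas9 and die. Even 500 particles per cell can achieve nothing detectable that way.

I'll first budget for a small dose series in hydrogel, checking that the flanks stay moist as long as killing takes in culture. Evidence for gel is slim, so both vehicles get targeting and non-targeting phage. The order can wait for that curve.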